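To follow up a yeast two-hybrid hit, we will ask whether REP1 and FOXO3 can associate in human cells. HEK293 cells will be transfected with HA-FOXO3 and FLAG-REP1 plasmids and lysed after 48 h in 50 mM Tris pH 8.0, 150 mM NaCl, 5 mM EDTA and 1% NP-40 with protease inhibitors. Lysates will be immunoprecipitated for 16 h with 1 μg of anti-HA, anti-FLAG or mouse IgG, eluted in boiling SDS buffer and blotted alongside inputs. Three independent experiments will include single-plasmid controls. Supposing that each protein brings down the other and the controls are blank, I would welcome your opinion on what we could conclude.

Reciprocal recovery with blank IgG and single-plasmid controls would show that each protein comes down because its partner is present, which argues against antibody cross-reaction or sticking to beads.

Overexpression could drive an association that is rare at natural concentrations. That would matter for a claim about endogenous proteins, but the question is whether these two can associate, and raised levels are a fair test of that capacity. The short, dissimilar HA and FLAG tags are unlikely to create the contact, particularly as the pair also scored in yeast as different fusions.

The proteins could also meet only after lysis, during the 16 h incubation. To explain the whole result, they would need to stay apart in the cell yet bind in a much more dilute extract. Since REP1 is largely cytosolic and FOXO3 shuttles between nucleus and cytoplasm, they have ample opportunity to meet beforehand, so this is a minor reservation.

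The supposed result would support the conclusion that REP1 and FOXO3 can associate specifically when co-expressed in human cells, corroborating the two-hybrid hit. Direct binding, association at endogenous levels and any functional consequence would remain separate questions.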